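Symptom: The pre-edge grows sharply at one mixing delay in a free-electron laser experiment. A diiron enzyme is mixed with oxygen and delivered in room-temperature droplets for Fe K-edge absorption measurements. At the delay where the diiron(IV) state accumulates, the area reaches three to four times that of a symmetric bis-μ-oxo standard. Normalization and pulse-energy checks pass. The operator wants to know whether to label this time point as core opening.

Cause: At least one iron is far from centrosymmetric. On any instrument, either a terminal oxo or unequal bridges can produce this signal. Bridge distortion alone may give about fourfold enhancement, although support is limited, so calculate it for your site.

Remedy: Leave the topology unlabeled and freeze-trap the same species for EXAFS and Mössbauer measurements. Test symmetric closed, distorted closed, and open models against both. Irons about 2.8–3.0 Å apart with widely separated isomer shifts favor a distorted closed core. Similar irons at least 3.2 Å apart favor opening. Neither more shots nor calculated areas can replace these checks.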